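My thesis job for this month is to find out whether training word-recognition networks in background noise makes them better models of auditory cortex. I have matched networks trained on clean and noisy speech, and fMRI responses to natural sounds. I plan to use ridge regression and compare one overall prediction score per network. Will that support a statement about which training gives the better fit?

I would need a second metric if I were pinning layers to regions, because regression and representational similarity analysis agree only weakly on those assignments, however well each replicates. My claim is about overall fit, though. Whole-network scores largely agree between the metrics in auditory fMRI, and the advantage of training in noise holds under both. Regression is therefore a reasonable guide here. I will score the clean-trained and noise-trained networks on the same held-out sounds, compare noise-corrected explained variance within participants, and report the difference with its bootstrap interval.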